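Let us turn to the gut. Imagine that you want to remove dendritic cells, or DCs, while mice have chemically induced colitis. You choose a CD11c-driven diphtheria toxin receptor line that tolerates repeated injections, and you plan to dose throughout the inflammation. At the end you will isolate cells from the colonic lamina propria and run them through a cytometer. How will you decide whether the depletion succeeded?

You should count the subsets individually, because a total can stay up while its components change. We know this happens in fungal allergic lung under daily CD11c-directed depletion. Conventional DCs fall, CD64+ inflammatory DCs rise, and the broad gate makes working toxin look useless. Whether the inflamed colon behaves that way is not established, so let your own stain tell you.

Alongside MHCII and CD11c, include XCR1 for cDC1s, CD11b and Mgl2 for cDC2s, and CD64, checking that these resolve your gut populations. Identify macrophages with a marker such as MerTK. If you discard everything bearing CD64, you cannot see whether CD64+ DCs increase. Give wild-type mice the same colitis and toxin, and put each subset's number and proportion beside the total.

Now make the call. If even cDC1s persist, check your toxin, dosing and genotypes. If subsets and totals fall together without a CD64+ gain, there is no masking. If conventional DCs fall while CD64+ DCs rise, accept that the toxin worked and report both.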